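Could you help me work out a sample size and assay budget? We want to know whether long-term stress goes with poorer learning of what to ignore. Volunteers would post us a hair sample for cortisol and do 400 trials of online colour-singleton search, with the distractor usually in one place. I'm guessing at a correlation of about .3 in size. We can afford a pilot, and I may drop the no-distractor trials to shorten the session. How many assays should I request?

Most people would put .3 into a power calculator and budget for about 85 volunteers. That treats the learning score as if it were measured well. This task gives a robust group effect but unreliable personal scores, so you could spend the whole budget on a null that tells you nothing. Here is what I would do.

1. Keep the no-distractor trials. You need suppression (S, rare-location minus frequent-location response time) and capture (C, rare-location minus no-distractor time), since a link with cortisol could reflect distractibility.

2. Spend the pilot on reliability. Randomly halve each person's trials within conditions, correlate the half scores across people, and apply 2r/(1+r). Average over 5,000 splits for both S and C. For cortisol, Y, estimate reliability from independently processed portions of hair.

3. Flag unusual participants with the minimum covariance determinant on odd-trial and even-trial scores, and recalculate without them. Expect S's reliability to fall by roughly two thirds. Put both figures in the proposal, as those people's scores may be real.

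4. Work out √(reliability of S × reliability of Y). This caps the correlation you can expect, and multiplying it by .3 gives the value to plan for. If the reliabilities were .15 and .80, for example, you would be chasing about .10 and would need over 700 people.

5. Specify the main analysis. Provided reliability is adequate, take S from one half of the rare-location trials and C from the other, which removes their shared trial noise. Report rSY and also (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)]. Noisy capture scores adjust incompletely, so don't promise that a surviving association will isolate learning.

6. Let step 4 decide the request. If the sample is affordable under both reliability estimates, budget for the larger number. If it isn't, postpone the assays and pilot a longer task, an unproven but sensible first attempt, then repeat the calculation.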